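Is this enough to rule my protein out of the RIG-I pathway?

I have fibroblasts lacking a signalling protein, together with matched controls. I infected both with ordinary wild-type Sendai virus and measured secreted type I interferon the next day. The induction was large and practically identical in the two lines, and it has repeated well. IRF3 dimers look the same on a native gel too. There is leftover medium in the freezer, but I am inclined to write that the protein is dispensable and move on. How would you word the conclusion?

Most people would start with exactly this infection and take the large response as proof of a sensitive assay. Yet wild-type Sendai can give normal interferon in cells lacking a real contributor. It reveals the loss of a core component such as MAVS, but can hide a partial role such as that of TRAF6. For now, write that secretion was unchanged with this virus, dose and time, and that a role remains open.

1. Change the stimulus, which matters most. Run established Sendai strains deficient in the interferon antagonists C or V beside wild type, matching dose and time. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins. Transfected long poly I:C tests MDA5 separately.

2. Thaw your medium and measure IL-6 alongside IFNα and IFNβ. NF-κB can fail while interferon holds up. Confirm any defect through NF-κB DNA binding or IκBα transcripts.

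3. Examine IRF7, since normal IRF3 dimers can accompany reduced interferon. Follow IFNα transcripts other than α4, including early samples and secreted protein, because the transcript difference can reverse by 24 hours. Resting fibroblasts have little IRF7, so express it equally in both lines to assess phosphorylation. Stimulation degrades it, so divide phospho-IRF7 at each time by total IRF7 at time zero.

4. If a defect appears, restore the protein and test rescue with a stimulus that exposed it. Check whether the knockout also restrains viral replication less well.

Rescuable defects with several stimuli support a contribution, and any remaining interferon suggests a parallel route. Normal responses throughout support dispensability in these cells, although redundancy remains possible.

The evidence for this masking is thin, resting on one adaptor in mouse fibroblasts, and viral antagonism is only a plausible explanation. The side-by-side comparison will show whether it affects your protein.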